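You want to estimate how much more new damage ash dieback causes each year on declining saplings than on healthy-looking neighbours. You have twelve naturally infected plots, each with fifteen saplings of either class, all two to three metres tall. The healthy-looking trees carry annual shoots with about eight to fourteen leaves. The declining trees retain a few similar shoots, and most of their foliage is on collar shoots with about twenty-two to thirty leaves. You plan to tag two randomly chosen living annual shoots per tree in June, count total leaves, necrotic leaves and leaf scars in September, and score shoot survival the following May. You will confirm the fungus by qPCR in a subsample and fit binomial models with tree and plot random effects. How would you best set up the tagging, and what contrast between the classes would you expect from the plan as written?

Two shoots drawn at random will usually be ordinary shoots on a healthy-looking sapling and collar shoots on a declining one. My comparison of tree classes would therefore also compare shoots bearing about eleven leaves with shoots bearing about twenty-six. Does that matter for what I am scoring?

It probably matters a good deal, in a direction found experimentally that I could not infer from these facts. Shoots close to infected litter, with many leaves for the fungus to enter, sound especially vulnerable. Yet vigorous collar shoots with over twenty leaves generally have a much smaller share of necrotic leaves, and few are dead the following spring. Support for this is modest, and no mechanism is established.

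Random tagging would thus tend to represent my sickest trees by their least damaged growth. I expect the plan as written to understate their disadvantage, perhaps erasing or reversing it, and random effects for tree and plot would not repair that. On ordinary shoots, the usual pattern is similar leaf necrosis in both classes, with around four times the odds of shoot death on declining trees.

Those trees still carry a few ordinary shoots, so I will draw two at random per tree, at similar heights in both classes, for the main contrast. To check the pattern locally, I will also tag one collar shoot on each declining tree and keep its scores out of that comparison.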